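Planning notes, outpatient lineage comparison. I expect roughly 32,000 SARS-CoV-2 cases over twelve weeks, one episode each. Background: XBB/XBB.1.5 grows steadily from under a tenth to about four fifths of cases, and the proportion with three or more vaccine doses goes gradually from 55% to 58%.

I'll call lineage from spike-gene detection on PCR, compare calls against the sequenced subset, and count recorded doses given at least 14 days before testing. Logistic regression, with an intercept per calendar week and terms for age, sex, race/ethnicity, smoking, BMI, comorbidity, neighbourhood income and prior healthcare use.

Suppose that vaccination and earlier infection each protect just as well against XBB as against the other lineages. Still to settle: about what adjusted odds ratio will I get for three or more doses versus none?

Let's start with what we're comparing. Everyone is a case, so our odds ratio is effectively the vaccine's relative risk for XBB divided by its relative risk for the other lineages. If protection is equal, those cancel, however strong that protection is.

Now imagine we get a misleading association even though sequencing agrees with our calls. Where could it have entered? Sequencing can't see confounding by time, and weekly intercepts leave some drift within each week. XBB share rises by roughly six percentage points a week, but vaccine coverage rises by only a quarter of a point. Even ignoring time entirely, XBB cases would be only about 0.7 points more likely to have three doses, shifting the odds ratio by a few percent. Cutting the period into twelve steps reduces that covariance roughly 144-fold, leaving nothing we could detect.

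We might next suspect earlier infection, which is absent from the model and may be commoner among unvaccinated people. To distort this comparison, though, it must favour one lineage over the other, and we've supposed that it doesn't. It changes who becomes a case without changing which lineage they get. Likewise, sequencing can't reveal missing vaccine records, but omissions unrelated to lineage cannot create an association where none exists.

So we should expect an adjusted odds ratio of about 1.0 for three or more doses versus none. Sampling error might move it by up to roughly ten percent, depending on the size of the unvaccinated group, and the weekly intercepts are adequate as planned.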